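A separation gives a distorted picture whenever a particular kind of target ends up in the portion nobody examines.

Marine ecologists collect microbes on 0.2 µm filters, but many of the smallest cells slip through. The catch therefore underrepresents them, however accurately it is analysed. Passing the outflow through a finer filter reveals what was missed.

**Exercise**

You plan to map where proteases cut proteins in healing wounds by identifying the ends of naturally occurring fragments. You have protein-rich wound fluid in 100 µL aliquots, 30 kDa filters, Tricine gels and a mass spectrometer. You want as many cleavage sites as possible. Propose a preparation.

**Solution**

This plan also examines just one side of a filter, so anything stranded on the other goes uncounted. Fragments correspond to the missed microbes, except that they stay behind, probably bound to proteins or membrane. The map would lack real cleavage sites. Since the fragments are already small enough to pass, the remedy lies in the buffer.

Urea alone recovers them poorly, whereas adding RapiGest or trifluoroacetic acid enriches the gel pattern and increases identifications. Add 300 µL of fresh buffered 8 M urea per aliquot, with RapiGest at 0.05% final or the acid at 0.1%. Incubate for 30 minutes, spin for 30 minutes at 14,000 g, and analyse without digestion. Treat any sparse urea-only gel as grounds for re-extraction.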